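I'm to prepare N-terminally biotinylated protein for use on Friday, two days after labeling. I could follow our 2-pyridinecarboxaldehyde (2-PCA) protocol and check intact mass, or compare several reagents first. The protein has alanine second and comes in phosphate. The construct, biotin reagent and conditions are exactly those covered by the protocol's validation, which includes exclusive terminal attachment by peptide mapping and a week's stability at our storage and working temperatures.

The obvious worry is that proline at position two would prevent the reaction, but I have alanine there.

More interesting is that I'd be trusting a reactive treatment to make just one product, when side products can give the same readout. In chromosome staining, strong acid fixative can create convincing false signal, probably by breaking DNA. With 2-PCAs, the equivalent is a lasting adduct away from the terminus, which intact mass would count as success.

For that to mislead me, though, this protein and reagent would have to form such an adduct. Behavior varies between pairs, and mine is the very pair whose site and lifetime are established, with the same payload and conditions. A screen would answer a settled question. I'll follow the protocol, dialyze, confirm the mass and use the batch on Friday.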